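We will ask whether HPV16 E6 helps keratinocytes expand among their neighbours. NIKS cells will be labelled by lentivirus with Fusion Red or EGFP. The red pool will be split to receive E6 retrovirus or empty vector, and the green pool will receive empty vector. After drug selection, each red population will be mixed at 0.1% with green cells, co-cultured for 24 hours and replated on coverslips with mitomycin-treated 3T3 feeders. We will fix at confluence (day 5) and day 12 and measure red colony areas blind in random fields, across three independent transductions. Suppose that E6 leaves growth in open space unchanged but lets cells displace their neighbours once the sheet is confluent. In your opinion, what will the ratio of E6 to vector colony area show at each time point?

Let's draw the two cultures side by side. In one, we have rare red E6 cells surrounded by green vector cells. In the other, we have rare red vector cells surrounded by the same green cells. Both red populations come from one labelled pool, and both have been through retroviral infection and selection.

We might worry that Fusion Red and EGFP burden cells differently. That could make red colonies do somewhat better or worse against green neighbours, but our ratio compares red with red, so the handicap appears in both numerator and denominator. To mislead us, the tag would have to interact strongly with E6, or be so harmful that red colonies disappeared. Neither is likely with these generally well-tolerated proteins, and splitting a single pool gives both arms essentially the same range of tag expression.

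We should also ask whether the first time point really precedes competition. Keratinocytes grow as islands, so some cells become crowded before the whole coverslip fills, and E6 could gain a small head start. However, that advantage has had little time to accumulate by day 5, compared with the full week of confluence that follows. At 0.1%, red founders are also far enough apart that merging colonies should rarely inflate the areas.

So we expect an E6 to vector area ratio close to 1 on day 5, perhaps slightly above it, and clearly greater than 1 on day 12. Until confluence, both types expand into open space at the same rate. Afterwards, vector colonies are held in check by equally matched neighbours, while E6 colonies keep gaining territory. We cannot predict the size of the final ratio without knowing the displacement rate, but its rise between the two days is the signature of the proposed advantage, and this design should reveal it.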